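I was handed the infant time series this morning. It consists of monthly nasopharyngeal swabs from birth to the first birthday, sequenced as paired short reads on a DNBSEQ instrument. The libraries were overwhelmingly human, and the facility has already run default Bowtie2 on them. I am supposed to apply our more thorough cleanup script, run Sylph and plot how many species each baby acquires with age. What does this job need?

Our script uses `--very-sensitive-local` with mates unpaired, which could erase around two-thirds of my species even after the facility's pass. I can't take comfort from viral simulations or steady abundance plots, since both can miss rare bacteria dropping out. I'll therefore profile default and sensitive versions of the actual swabs identically, work out 1 − (sensitive count / default count) for each, and draw the age curve twice. The missing species might be real or spurious, so I'll show both curves and see whether the trend holds in each.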